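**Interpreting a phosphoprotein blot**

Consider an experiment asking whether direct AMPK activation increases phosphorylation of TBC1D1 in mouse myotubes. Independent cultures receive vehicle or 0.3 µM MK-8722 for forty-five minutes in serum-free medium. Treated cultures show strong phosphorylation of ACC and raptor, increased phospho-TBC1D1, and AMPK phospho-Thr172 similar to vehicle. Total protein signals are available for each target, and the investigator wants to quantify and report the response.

Such data arise when a drug binds AMPK and makes the existing enzyme more active. Substrates gain phosphate even though Thr172 phosphorylation changes little.

Attribution becomes difficult when MK-8722 reaches several micromolar. AMP-dependent activation can then contribute, and around 10 µM respiration can fall. Here the exposure is brief, the dose is only 0.3 µM, and the substrates respond strongly with Thr172 at baseline. The standard comparison with vehicle is appropriate.

Measure each band within the detector's linear range and subtract local background. Divide phospho-TBC1D1 by total TBC1D1, then divide the treated value by the vehicle value from the same experiment. Analyse the logarithms of these ratios across independent experiments, and report the geometric mean fold change with its confidence interval. Present ACC, raptor and Thr172 alongside it.

A reproducible increase can be reported as a response to direct AMPK activation under these conditions. There is no need to redesign the experiment or to add more drug to obtain a Thr172 signal.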